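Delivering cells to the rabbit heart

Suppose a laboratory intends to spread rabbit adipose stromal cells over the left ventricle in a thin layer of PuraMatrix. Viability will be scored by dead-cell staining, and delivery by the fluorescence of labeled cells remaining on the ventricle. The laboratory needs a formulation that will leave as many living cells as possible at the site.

Begin with unneutralized peptide in sucrose, mixed at the last moment with cells in Hanks' balanced salt solution to 0.8–1.0% peptide. Adding NaOH beforehand seems kinder, but it increases death of rat fetal membrane stromal cells within ten minutes. A sonicated, centrifuged neutral gel avoids that harm but largely vanishes from rat hearts within an hour, whereas acidic gel preserves cells and remains. Rabbit cells need their own check. Compare dead-cell staining with saline at ten minutes and an hour, and adopt the acidic mixture once survival matches and labeled cells persist on the living ventricle for an hour.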